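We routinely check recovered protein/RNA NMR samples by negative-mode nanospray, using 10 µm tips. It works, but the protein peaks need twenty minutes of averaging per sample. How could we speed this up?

Try positive mode for the protein first. Most proteins, especially basic RNA-binding ones, give stronger signals there, and you can switch back to negative for the RNA on the same loading. If it's still slow, work through these:

1. Use 1 to 2 µm tips. Their smaller droplets give less salt adduction, concentrating the signal into fewer peaks. Start around 0.7 to 1.0 kV with minimal backing pressure, and spin samples first to avoid clogs.

2. Exchange 20 to 50 µL into 150 mM ammonium acetate in ordinary water, using two spin desalting columns, and spray at 5 to 10 µM. This removes NMR salts and any D₂O. Besides shifting and broadening peaks, D₂O can suppress protein signals in negative mode while sparing RNA, apparently by increasing sodium adduction. That matters most with wide tips and samples made mostly in D₂O, and less with 5 to 10% for the lock. To check its contribution, compare matched desalted aliquots in H₂O and at your usual D₂O level.

3. Tune on the protein peaks, raising the source activation until adducts fall away but any complex you need survives.

Compare these on one familiar sample, using one-minute acquisitions and judging by signal-to-noise. A couple of minutes per sample is a reasonable target, and desalting in batches keeps the preparation from eating the saving.

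If you only need protein identity and integrity, a five to ten minute denaturing LC-MS run on a C4 column in positive mode desalts online and can run unattended. Remember to include any isotope labels in the expected mass.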